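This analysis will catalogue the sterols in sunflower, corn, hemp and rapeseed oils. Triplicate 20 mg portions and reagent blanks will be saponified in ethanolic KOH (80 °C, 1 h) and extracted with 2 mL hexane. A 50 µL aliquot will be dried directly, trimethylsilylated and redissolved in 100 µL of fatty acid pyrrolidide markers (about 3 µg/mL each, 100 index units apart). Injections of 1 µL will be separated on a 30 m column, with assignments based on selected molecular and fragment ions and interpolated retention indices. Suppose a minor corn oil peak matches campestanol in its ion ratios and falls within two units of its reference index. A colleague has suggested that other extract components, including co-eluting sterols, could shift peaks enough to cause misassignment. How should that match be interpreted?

The peak should be reported as campestanol, identified by its retention index and ion ratios. Other components of the extract are very unlikely to have shifted a different compound into that match.

Such shifts become appreciable when enough material reaches the column to overload the stationary phase locally, so the question is how much will be injected. Corn oil contains roughly 1% sterols, giving about 200 µg in a 20 mg portion. Taking 50 µL of the 2 mL extract leaves about 5 µg, and injecting 1 µL of the final 100 µL delivers at most roughly 50 ng of total sterols. Most of that is sitosterol, which elutes well after campestanol. The close neighbour, campesterol, contributes only about 10 ng, comfortably within the capacity of an ordinary 30 m capillary column. The triglycerides that make up most of the oil will have been converted to soaps and glycerol, which largely stay out of the hexane.

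The markers, at about 3 ng each, run in the same injection, so general retention drift is corrected by interpolation. The ions then provide separate evidence. Silylated campestanol has a molecular ion at m/z 474, against 472 for campesterol, and although campesterol has an isotope peak at 474, it would not reproduce the stanol's fragment ratios.

Campestanol is also an expected minor constituent of corn oil, and it will be entered in the catalogue with its measured index and diagnostic ions.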